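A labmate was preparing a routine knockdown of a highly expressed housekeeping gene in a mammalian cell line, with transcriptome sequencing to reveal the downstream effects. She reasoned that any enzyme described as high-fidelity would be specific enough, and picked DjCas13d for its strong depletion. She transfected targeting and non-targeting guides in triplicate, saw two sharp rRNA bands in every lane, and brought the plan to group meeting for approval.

The weak point is her assumption that high-fidelity variants are interchangeable. An abundant target turns on many Cas13d molecules, and these cut surrounding RNAs too. Under those conditions DjCas13d can dysregulate hundreds of genes, in both directions, with the rRNA bands still sharp. Her control guide activates nothing, so all those genes would be credited to the knockdown.

She should look up the gene's expression rank in her line and, if it falls within the top 5%, use hfCas13d. That is a warning zone, with no proven safe level beneath it. The switch may cost a little depletion but usually leaves far fewer spurious changes.

Because experience varies among laboratories, she should verify the choice with an untargeted fluorescent reporter one to two days after transfection. For each enzyme, targeting-guide fluorescence divided by control-guide fluorescence should stay near one, and a reproducible drop suggests bystander cleavage. She can then sequence hfCas13d with both guides, look for loss of reporter or Cas13d reads, and confirm central findings by a method without Cas13.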